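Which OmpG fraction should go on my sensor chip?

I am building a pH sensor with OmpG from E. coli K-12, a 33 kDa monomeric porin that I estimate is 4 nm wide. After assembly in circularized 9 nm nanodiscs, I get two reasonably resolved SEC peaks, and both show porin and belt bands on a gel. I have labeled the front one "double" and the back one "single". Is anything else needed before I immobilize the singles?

Two 4 nm porins need 8 nm side by side, and your disc offers only about 7 nm of bilayer once you subtract the belt. A pair would have to pull the closed ring into a lipid-poor oval. Such a particle can elute after a round, lipid-filled single, so your labels could be backwards.

Estimate the lipid count as 2(A − nP)/0.6, where n is the number of porins, A is about 38 nm² of bilayer, and P is about 12.6 nm², pore included. That gives roughly 85 lipids with one porin and 45 with two, or fewer after deformation. The lost lipid nearly cancels the added protein mass.

Treat the back peak as a possible double and keep the fractions apart. Count porins in cryo-EM class averages from each, then cross-check on a calibrated gel, taking twice the porin-to-belt molar ratio. Neither total mass nor a smaller-scaffold standard is decisive, because doubles can co-elute with those smaller singles. The reversal is known from just one protein and scaffold pairing, so verify it for OmpG.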